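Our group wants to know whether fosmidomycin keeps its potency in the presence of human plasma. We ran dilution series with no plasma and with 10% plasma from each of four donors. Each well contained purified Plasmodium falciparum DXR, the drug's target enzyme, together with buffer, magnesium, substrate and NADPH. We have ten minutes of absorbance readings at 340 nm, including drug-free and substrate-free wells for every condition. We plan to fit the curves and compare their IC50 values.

**Question 1. When do plasma lipids complicate a fosmidomycin comparison, and does that apply here?**

They matter when the readout is the growth of living blood-stage parasites. With isoprenoid synthesis inhibited, parasites can phosphorylate external prenols and use them to prenylate proteins. Even 10% plasma supplies enough protective lipid, probably geranylgeraniol, that delipidation lowers the growth IC50 roughly threefold, although that estimate rests on limited evidence. Some salvage persists in delipidated plasma and in lipid-rich albumin medium.

These wells contain a purified enzyme. The signal is NADPH consumption by DXR, and there is no cell for a prenol to rescue. The planned comparison is appropriate, with no need for delipidation, prenol supplements or a kinase knockout.

**Question 2. How should the readings be analyzed?**

1. Take the slope of the linear portion of each trace, using the same time window throughout.
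2. Subtract the matching substrate-free slope to remove background NADPH loss.
3. Calculate percent activity as 100 × corrected rate with drug / corrected rate without drug, within each condition.
4. Fit a four-parameter logistic curve against log concentration, and confirm that both plateaus are covered.
5. For each donor, divide the plasma IC50 by the plasma-free IC50 from the same run.
6. Average the log ratios and back-transform. Repeat on separate days to capture run-to-run uncertainty.

Keep enzyme concentration, substrate concentration and preincubation time equal across conditions, since each can affect an enzyme IC50.

**Question 3. What would a ratio near one mean?**

With a narrow confidence interval, it would mean that 10% plasma has little effect on inhibition of DXR, as expected for a drug that barely binds plasma proteins. Report it as an enzyme potency result. If the ratio departs clearly from one, start with the usual checks for turbidity, pH changes and magnesium chelation by the anticoagulant.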